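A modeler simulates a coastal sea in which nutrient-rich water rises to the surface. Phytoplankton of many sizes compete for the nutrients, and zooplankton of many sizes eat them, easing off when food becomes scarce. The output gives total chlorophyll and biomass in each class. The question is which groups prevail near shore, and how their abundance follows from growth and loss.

Biomass accumulates until losses balance growth. Tiny cells compete best for nutrients, so grazing must restrain them. Identical refuges for all grazers probably weaken that restraint, and can leave diatoms rarest despite realistic chlorophyll. Since small grazers eat small cells, they should keep feeding at lower food levels.

Therefore set each grazer's threshold to T = 0.012·V^0.27 mmol C/m³, for volume V in µm³, and calculate ingestion from max(F − T, 0), where F is preference-weighted prey biomass. These constants are empirical and provisional, so check the resulting composition against local counts.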